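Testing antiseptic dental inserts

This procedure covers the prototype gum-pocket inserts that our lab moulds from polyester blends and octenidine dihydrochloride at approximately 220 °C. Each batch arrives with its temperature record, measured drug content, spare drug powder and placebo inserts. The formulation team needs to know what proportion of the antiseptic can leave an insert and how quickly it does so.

Use 2 wt% Tween 20 as the starting medium, and set its volume from the solubility of heat-treated drug. Moulding can leave octenidine active but so poorly water-soluble that water shows almost no release from an otherwise freely releasing insert.

1. Heat spare powder to match the temperature record, for example 220 °C for five minutes plus any compounding step. This matters most, because untreated powder may misrepresent the drug inside the insert.
2. Mix 20 g Tween 20 with 980 g water and measure the treated powder's solubility in it at 37 °C. Also compare treated and untreated powder in water, since evidence for the change is limited and may not extend to every process.
3. Weigh each insert and add 20 mL of medium. Increase this if necessary to reach 3 × drug load / heated-drug solubility, so that saturation cannot flatten the curve.
4. Set up parallel vessels of water and culture medium. These show how strongly release depends on the liquid, as Tween probably overstates delivery to tissue.
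5. Shake at 100 rpm and 37 °C. Withdraw 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, replacing it with warm medium to maintain the volume.
6. Read at 280 nm with placebo blanks and standards in each medium, because the media can absorb. If using HPLC, first confirm that heated and unheated drug give matching peaks.
7. Calculate the fraction released as (CₙV + vΣCᵢ)/M to account for withdrawals. Here Cₙ is the latest concentration, V the vessel volume, v the aliquot volume, ΣCᵢ the total of earlier concentrations and M the measured content.
8. Extract the spent inserts to complete the mass balance. Low release everywhere, with drug recovered, indicates polymer retention. High release only in Tween indicates a medium limitation, which may include poor wetting.
9. Test antimicrobial activity before rejecting a batch, because a small released fraction may still be effective.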